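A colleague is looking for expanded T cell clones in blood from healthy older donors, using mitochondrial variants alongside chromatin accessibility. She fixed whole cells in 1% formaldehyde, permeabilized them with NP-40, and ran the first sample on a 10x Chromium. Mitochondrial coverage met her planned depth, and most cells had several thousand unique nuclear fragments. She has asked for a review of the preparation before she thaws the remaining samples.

Process the remaining samples exactly as the first, keeping the formaldehyde. Fixing and permeabilizing whole cells retains the mitochondrial DNA that nuclei isolation would discard, and her preparation is the established way to do that on her instrument.

The fixative becomes a concern when this protocol is carried over to DNBelab C4. There, formaldehyde tends to leave only a small mitochondrial share, perhaps because protein–DNA crosslinks hinder amplification after encapsulation, and cold absolute methanol is the better starting point. Her cells went through a Chromium, the system for which the formaldehyde protocol was developed. Methanol's advantage on C4 does not establish any advantage there, and her coverage already meets her needs. Switching now would only introduce a technical difference between the first donor and the others.

She should hold fixation and lysis times constant and make the usual checks of mitochondrial depth, transcription start site enrichment and unique nuclear fragments in each library. Any clone that rests on a very rare variant will still need confirmation with a sensitive independent assay.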